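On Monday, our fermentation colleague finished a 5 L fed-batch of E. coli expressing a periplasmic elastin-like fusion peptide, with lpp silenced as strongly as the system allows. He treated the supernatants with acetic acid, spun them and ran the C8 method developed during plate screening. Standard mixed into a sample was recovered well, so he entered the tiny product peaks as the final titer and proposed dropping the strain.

He should keep the strain until he has run a gel. Under these conditions, cells shed outer membrane vesicles that probably trap peptide, and acid preparation can hide almost all of it. Neither free standard nor plate samples test that loss. He should boil untreated supernatant in SDS sample buffer, run Tricine SDS-PAGE with known peptide amounts, and divide intact-band micrograms by original supernatant microliters for g/L. Evidence for this problem is narrow, so he should compare both assays across his run, reporting the gel value unless HPLC agrees throughout.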